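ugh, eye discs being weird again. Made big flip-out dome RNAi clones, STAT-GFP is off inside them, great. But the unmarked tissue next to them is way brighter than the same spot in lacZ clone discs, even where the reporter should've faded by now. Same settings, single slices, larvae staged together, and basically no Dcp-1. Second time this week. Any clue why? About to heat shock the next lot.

My best bet is that the clones are making extra Upd, which only their neighbors can respond to. JAK/STAT restrains upd expression in the wing disc, and the eye may behave similarly. Check with an upd and upd3 in situ, looking for stronger signal inside clones. Alternatively, you've removed a ligand sink, since Dome captures and internalizes Upd, or delayed development so the reporter fades late.

Go ahead with the heat shock, but give some vials a shorter one, since either ligand effect should shrink with clone size. Check whether brightness is greatest beside clones near the posterior Upd source, and match discs by ommatidial rows to exclude delay.

Also set up hop RNAi clones, which block signaling but retain the receptor. Bright neighbors there would favor extra production, and normal ones the sink. For a more local block, try dominant-negative Dome lacking the intracellular domain. It traps Upd, though it may inhibit less strongly. Meanwhile, don't use adjacent tissue as your wild-type control.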